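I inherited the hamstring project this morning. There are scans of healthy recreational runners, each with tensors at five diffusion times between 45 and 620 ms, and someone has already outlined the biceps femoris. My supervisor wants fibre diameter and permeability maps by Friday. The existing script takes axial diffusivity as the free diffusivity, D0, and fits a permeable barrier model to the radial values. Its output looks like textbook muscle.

Does looking right tell me anything? Random parameters would mostly give diameters of 25–100 µm too, so I need to plot such draws beside our histograms.

My larger worry is that D0 assignment. If axial diffusivity is too high, the model must invent extra restriction to reach the radial measurements. Membrane time τ drops and membrane density ζ climbs. Diameter, 2√(D0·τ)/ζ, then shrinks, while permeability, √(D0/(4τ)), grows. Just bounding τ would leave most of the size error.

So I'll average radial diffusivity within each outline and let all three parameters float. Dividing those D0 values by mean axial diffusivity past 50 ms should give a group factor around 0.9. Each runner's voxel fits then get that factor times their own axial mean, with τ held near the regional answers, probably 350–750 ms.

I have no biopsies, so I'll rerun with D0 10% higher and lower and keep the regional fits for comparison. On Friday I'll present diameters and explain that the permeability map mostly displays my own assumptions.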